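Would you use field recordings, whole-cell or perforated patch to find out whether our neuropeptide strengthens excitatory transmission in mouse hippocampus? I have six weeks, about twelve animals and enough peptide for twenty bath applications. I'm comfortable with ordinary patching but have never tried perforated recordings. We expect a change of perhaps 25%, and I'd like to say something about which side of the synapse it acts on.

I'd use field recordings, which are stable enough to resolve 25% and preserve intracellular signalling. Learning perforated patch could consume your six weeks.

1. Spend about twelve applications on slices from at least six mice, half in picrotoxin to test for disinhibition, interleaving vehicle controls. Record half-maximal responses for twenty minutes of baseline, fifteen of peptide and thirty of washout.
2. Track fibre volley and paired-pulse ratio at 50 ms throughout. A steeper EPSP with an unchanged volley and lower ratio suggests increased release.
3. Use six applications for whole-cell miniature EPSCs in TTX and picrotoxin, keeping two spare. Higher frequency suggests a presynaptic action and larger amplitude a postsynaptic one, though neither is proof. Include 0.1 mM spermine in the pipette, since polyamine washout can enlarge AMPA currents and mask enhancement. This may not hold everywhere, so check amplitude stability from break-in.

Freeze single-use aliquots, and consider 0.01% BSA in all perfusates to limit peptide loss to tubing.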